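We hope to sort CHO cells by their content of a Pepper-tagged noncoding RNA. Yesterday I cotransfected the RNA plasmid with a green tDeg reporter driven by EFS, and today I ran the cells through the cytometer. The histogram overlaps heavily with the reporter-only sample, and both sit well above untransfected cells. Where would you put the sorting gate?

No gate will cleanly split those populations. Your reporter-only cells should be almost dark, and their glow suggests that synthesis under EFS exceeds degradation. Verify the construct, then try UbC alongside miniCMV, each with and without Pepper, holding aptamer expression and harvest time steady. Calculate activation as the Pepper sample's mean over its control's mean. Sort using the promoter with the best activation whose control approaches untransfected cells and whose positives remain easily detectable. The weakest promoter need not win, and the HEK293T ranking needs checking in CHO cells.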